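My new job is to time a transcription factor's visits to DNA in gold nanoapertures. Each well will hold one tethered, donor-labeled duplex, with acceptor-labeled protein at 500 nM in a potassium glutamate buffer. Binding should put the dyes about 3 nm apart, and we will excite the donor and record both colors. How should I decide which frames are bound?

The usual fear is that the dyes will be too far apart for FRET, but 3 nm is comfortably close. What interests me more is that the container's surface lies inside the region being measured. Solids chosen just to hold or separate things often retain some of the sample, which then adds to the reading. In mapping protein-bound RNA, some nitrocellulose membranes keep free RNA that ought to pass through, though nobody knows how.

If my wells keep protein, I could count visits that never happened and fuse separate ones. In aluminum zero-mode waveguides, stuck protein does raise acceptor intensity without lowering the donor, even under donor-only excitation, so efficiency cutoffs give false binding. For gold and this protein, that is only a suspicion. I'll test a duplex lacking the site with 500 nM labeled protein, and look for a wandering acceptor over a steady donor.

If I see that, I'll score frames as A × (D − D0)², where A and D are corrected acceptor and donor intensities and D0 is the median of that molecule's unbound donor plateau. With donor blinks and bleaching removed, a large score needs a real donor drop. I'll set one threshold per trace, between baseline and clear events, and check that the duplex without a site yields essentially none.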